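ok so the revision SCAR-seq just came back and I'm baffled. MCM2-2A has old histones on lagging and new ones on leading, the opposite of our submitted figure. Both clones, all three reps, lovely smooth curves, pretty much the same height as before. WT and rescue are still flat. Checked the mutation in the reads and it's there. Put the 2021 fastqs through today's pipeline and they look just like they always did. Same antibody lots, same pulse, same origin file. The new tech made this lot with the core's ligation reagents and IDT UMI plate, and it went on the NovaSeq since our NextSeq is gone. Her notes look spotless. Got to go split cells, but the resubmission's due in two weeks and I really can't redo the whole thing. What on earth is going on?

Your strand assignment has most likely flipped, and I'd suspect the IDT plate first. With xGen UDI-UMI adapters, expect read 1 to be the complement of the nascent strand, so partition needs multiplying by −1, giving (R − F)/(R + F) for reverse and forward read 1 counts. That fits a mirror image of equal height with flat WT and rescue. The 2021 fastqs only validate the pipeline for the old libraries.

Not all UMI adapters do this, so get the exact product and demultiplexing settings from the core. You could also be counting the other mate, since UMI runs can deliver three fastqs, making mix-ups easy. The NovaSeq itself doesn't reverse inserts. Align one mutant's true read 1 as single-end. If that restores the sign, it's read handling. If it stays mirrored and the plate is xGen UDI-UMI, that's very likely your answer.

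If neither fits, have your tech talk you through the alkaline wash. The EdU strand stays on the beads, so amplifying the supernatant gives you the parental strand and an inverted curve. Less likely, the old and new marks were swapped in the sample sheet, which you can check by correlating unstranded coverage with 2021.

All of these leave usable data. If it's still unclear, take one mutant sample, ideally leftover ChIP DNA, through the old and new preps side by side. A few million reads each should settle the direction. Once you've identified the cause, correct the whole new batch exactly once and state it in the methods, but don't flip it just to match the figure. Old histones should then favour the leading strand in MCM2-2A.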